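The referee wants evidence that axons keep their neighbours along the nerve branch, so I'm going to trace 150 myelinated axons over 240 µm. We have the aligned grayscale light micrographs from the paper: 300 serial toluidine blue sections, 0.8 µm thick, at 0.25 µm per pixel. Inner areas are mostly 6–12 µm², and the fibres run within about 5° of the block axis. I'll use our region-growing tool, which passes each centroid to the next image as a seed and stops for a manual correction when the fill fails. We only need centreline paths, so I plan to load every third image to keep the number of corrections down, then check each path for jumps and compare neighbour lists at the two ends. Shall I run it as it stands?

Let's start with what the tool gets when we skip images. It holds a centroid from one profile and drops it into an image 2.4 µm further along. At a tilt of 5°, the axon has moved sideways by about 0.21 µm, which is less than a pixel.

That looks small beside profiles 2.8 to 3.9 µm across, but we should be clear about what it measures. It is the drift due to a fibre's overall direction. Local wandering, changes of outline and leftover registration error are all missing from it, and we have measured none of them.

On geometry alone we would still expect skipping to work. The experimental evidence, though limited, is that, for axons below about 4 µm, it backfires. Widening the step from 0.8 to 2.4 µm makes stops roughly four to five times as frequent per image, which outweighs having a third as many images. Small irregularities probably put the seed outside the interior, although that explanation is unproven, and the factor may differ for our nerve and program.

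Our only reason to skip was to save corrections, and the intervening sections are already imaged and aligned. Let's trace the 150 axons through every section, then inspect the paths for jumps and compare neighbours as planned. Repeating the first 30 sections for a few dozen typical axons at the wider spacing would cheaply show the penalty for our tool, provided we count all stops over that same length.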